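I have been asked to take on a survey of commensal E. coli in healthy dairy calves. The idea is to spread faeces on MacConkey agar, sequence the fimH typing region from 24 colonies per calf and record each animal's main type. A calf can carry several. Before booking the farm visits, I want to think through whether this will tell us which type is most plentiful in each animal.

I would be treating colonies as a fair draw from the faeces. That assumption fails for Campylobacter in mixed chicken gut samples, where abundant types grow on the plate yet escape dozens of picks. The one type recovered can amount to a mere fifth of direct reads. If that comes from some types doing better on agar, my calves could be affected too, though E. coli on MacConkey might show much less distortion.

So I need a check on about five samples. I will deep-sequence fimH straight from faecal DNA, plate another portion, type my 24 colonies, then scrape up all the growth and deep-sequence it. At equal read depth, the faecal DNA gives my abundance estimate and the scrape tells me what grew.

Random picking misses a type at frequency p with probability (1 − p)^24, about 0.5% for a type at 20%. If abundant types go missing more often than that formula allows, picks are out for composition. Meanwhile, 24 matching colonies mean only one type detected. I will book one pilot visit and settle the survey method afterwards.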